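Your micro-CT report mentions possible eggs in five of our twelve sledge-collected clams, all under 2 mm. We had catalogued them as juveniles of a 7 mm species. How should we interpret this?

If they are eggs, you may well have adults of a separate, small species. Several bivalve groups mature below 2 mm and are easily mistaken for juveniles, and five in twelve would fit the females of an adult sample. Early maturity in the 7 mm species is the next possibility, since bivalves can keep growing and changing shape after they ripen. Gut contents, digestive gland or parasites can also resemble eggs.

Start with the existing scans. Rounded bodies of similar size in the gonad suggest oocytes, while clusters in the gills or mantle cavity suggest a brood, especially if they have tiny shells. Objects following the gut loop are probably food or sediment.

Then compare all twelve with secure juveniles of the larger species, or the early shell preserved at the umbones of its adults. A different prodissoconch size, hinge or outline at the same length supports a separate species. Matching shells and a continuous growth series favour early maturity. Sledges skim the surface and may miss larger individuals, so look for those in any deep-digging trawl samples from the area.

To confirm, photograph and section two with the bodies and one without, since histology can show oocyte nuclei, embryos or sperm. If the material has avoided formalin, barcode another two alongside the 7 mm adults. Otherwise, rely on SEM of the hinge and prodissoconch. Keep the rest intact, record the lot as an undetermined species, possibly mature below 2 mm with full-grown size unconfirmed, and recheck other lots catalogued as these juveniles.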